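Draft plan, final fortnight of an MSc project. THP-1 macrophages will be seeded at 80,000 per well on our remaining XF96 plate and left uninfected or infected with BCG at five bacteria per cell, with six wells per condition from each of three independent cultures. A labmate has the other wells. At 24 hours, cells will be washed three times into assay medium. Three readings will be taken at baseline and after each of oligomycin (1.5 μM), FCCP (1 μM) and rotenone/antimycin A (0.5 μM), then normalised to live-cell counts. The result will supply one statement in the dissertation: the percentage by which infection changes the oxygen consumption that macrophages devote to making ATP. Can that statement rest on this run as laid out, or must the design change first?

The quantity needed is baseline oxygen consumption minus consumption after oligomycin, per live cell. The obvious concern is that BCG also respires, and washing will not remove internalised bacteria. However, any bacterial consumption that stays constant across the injection cancels in that subtraction. To distort the result, it would have to be both substantial and promptly altered by oligomycin. The inoculum is only 400,000 bacteria per well, some will be washed away, and BCG typically doubles about once a day at best. Each bacterium respires far less than a macrophage, and intact mycobacteria are not expected to respond much to this brief, low dose. Bacterial respiration could complicate the residual rate after rotenone and antimycin A, but the statement does not use that value.

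An unoptimised FCCP dose is similarly harmless, because it arrives after the relevant readings. Oligomycin at 1.5 μM is normally saturating for THP-1 cells, and the three readings will show whether both groups level off. Oligomycin slightly increases proton leak by raising membrane potential, but that is an accepted limit of the standard measurement and does not call for a different layout.

Infection could kill or detach macrophages, making fewer cells look like less respiration per cell. Normalising to live cells addresses this, provided the count represents the cells that were respiring at baseline. If it is taken after the inhibitors, there is a risk that infected cells tolerate them less well, which would bias the percentage while leaving the traces looking normal. Images of a few wells per condition just before the run, compared with the final counts, would reveal a substantial unequal loss without using extra wells.

The layout takes 36 wells, and the three independent cultures supply three paired percentages, enough for a mean with an honest, if possibly wide, interval.

The statement can rest on this run, with fairly high confidence. It should go ahead as laid out, with those images taken beforehand, and be reported as the percentage change in ATP-linked oxygen consumption across the three cultures.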